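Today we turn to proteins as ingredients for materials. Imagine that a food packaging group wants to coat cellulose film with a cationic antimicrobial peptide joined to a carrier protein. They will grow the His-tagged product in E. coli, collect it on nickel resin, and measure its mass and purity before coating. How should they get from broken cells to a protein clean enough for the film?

They should gently mix the crude lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and only then clarify it. Remember that a soluble cationic fusion can still slip past nickel, so ordinary loading could leave them coating film largely with host proteins. This treatment captures more product at higher purity. They then load, wash, elute with imidazole in 0.2% sarkosyl, and dialyze. Whether the peptide stays active, and whether all the detergent leaves, needs checking for their fusion. So they treat overnight, assay after dialysis, and coat with active material.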